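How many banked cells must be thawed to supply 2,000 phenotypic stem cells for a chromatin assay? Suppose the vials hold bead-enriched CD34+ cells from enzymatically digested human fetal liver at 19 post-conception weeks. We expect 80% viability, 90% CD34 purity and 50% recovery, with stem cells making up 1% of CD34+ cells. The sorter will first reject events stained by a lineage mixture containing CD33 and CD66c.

A cell reaches the tube only by passing every stage. With N starting cells, viability v, purity p, stem cell frequency f and recovery r, the yield before any lineage exclusion is N × v × p × f × r. An exclusion that removes a fraction L of the stem cells multiplies this by (1 − L). For a target of D cells,

N = D ÷ [v × p × f × r × (1 − L)].

The obvious calculation gives about 560,000 cells, but it assumes that L is zero. That step is unsafe, because CD33 and CD66c are each expressed on a large fraction of these CD34+ cells. Nor can the overall positive fraction stand in for L, since the markers may be present on stem cells or may fall mainly on progenitors. If L were one half, the requirement would double, and the assay would describe only the marker-negative half.

L therefore has to be measured within the stem cell gate. Stain an Fc-blocked aliquot for viability, CD34, CD38, CD45RA, CD90 and CD49f, adding CD201 and GPI-80 where possible. Read titrated CD33 and CD66c separately, since a summed signal cannot be traced to either. Take thresholds from fluorescence-minus-one controls on fetal cells, whose main peak need not be negative. For each donor, plot the two markers among live CD34+CD38−CD45RA−CD90+CD49f+ singlets, noting intensity where there is no clear break.

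If a is the fraction positive for CD33, b the fraction positive for CD66c and c the fraction positive for both, then

L = a + b − c.

Replacing c with a × b would assume independence. The markers may be correlated, so count c directly. Exclusion is justified only when L is negligible, holds in another donor, and is backed by recovery after a small trial depletion.

Omitting the two antibodies eliminates their contribution to L, whereas thawing extra vials cannot restore an excluded subset. Remove both from the mixture, sort by stem cell phenotype, and budget about 560,000 cells on the stated expectations.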